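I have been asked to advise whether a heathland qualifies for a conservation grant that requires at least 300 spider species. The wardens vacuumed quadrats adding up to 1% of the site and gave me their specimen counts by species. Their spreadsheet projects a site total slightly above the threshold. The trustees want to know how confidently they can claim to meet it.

A hurried answer could declare the threshold safely cleared. Fisher's count variance flattens at α ln 2, overlooking our 1% coverage; the true standard error is around three to five times larger.

I'll refit the logseries from s species and n specimens, solving s = α ln(1 + n/α). With N = 100n, I get S = α ln(1 + N/α), U = S − s, x = n/(n + α) and X = N/(N + α). Then I need:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

I'll endorse the claim, conditional on the model, only if S − 1.96√Var(S) reaches 300.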